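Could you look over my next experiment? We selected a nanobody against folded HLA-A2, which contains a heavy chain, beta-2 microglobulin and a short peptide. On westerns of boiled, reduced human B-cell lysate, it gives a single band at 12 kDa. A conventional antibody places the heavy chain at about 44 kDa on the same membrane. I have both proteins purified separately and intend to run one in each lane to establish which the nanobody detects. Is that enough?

Yes, that design suits your case. Separate lanes can mislead when two partners migrate almost together, as H2A and H2B do. They may then reassociate on the membrane and create an epitope that neither has alone. Your heavy chain sits at 44 kDa, far from the reactive band, so it is not there to contribute. Beta-2 microglobulin is the obvious candidate.

Run a ladder, your lysate, purified beta-2 microglobulin and purified heavy chain, starting with about 0.5 µg of each pure protein. Boil and reduce the samples as before, and keep the same gel and transfer settings. Stain with Ponceau to make sure that the small protein has stayed on the membrane. Probe with the nanobody, and treat a duplicate set of lanes with detection reagents alone.

If purified beta-2 microglobulin reacts at about the position of the lysate band, allowing for any tag, and the heavy chain and duplicate lanes are blank, assign the band to it. You do not need to reconstitute the complex to draw that conclusion.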